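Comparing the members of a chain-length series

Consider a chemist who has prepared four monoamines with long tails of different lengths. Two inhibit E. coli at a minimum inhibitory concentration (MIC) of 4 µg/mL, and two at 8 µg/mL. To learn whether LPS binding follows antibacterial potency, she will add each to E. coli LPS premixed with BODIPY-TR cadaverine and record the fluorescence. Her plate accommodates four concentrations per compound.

The series should begin at the MIC and descend by three halvings, giving 4, 2, 1 and 0.5 µg/mL for the first pair and 8, 4, 2 and 1 µg/mL for the second.

Although one charge suggests weak binding and a need for high doses, a quarter of the MIC can already displace much of the probe. From approximately twice the MIC, fluorescence may decrease, at different rates for different compounds, so rankings can invert. Self-quenching within mixed amphiphile–LPS micelles is the likely, though unconfirmed, cause. Working below the critical micelle concentration does not guarantee protection, and neither clear wells, LPS-free controls nor a normal colistin curve validates the range.

Because these guidelines have a narrow experimental basis, first titrate one compound to four times its MIC under the intended conditions. Move the series down if the peak comes early.

Calculate 100 × (F − F0)/(Fref − F0), where F is the sample, F0 is LPS with probe, and Fref additionally contains 60 µg/mL colistin. Compare rising portions at matched molar concentrations. Declining points are reported but not fitted, and the peak is not taken as saturation.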